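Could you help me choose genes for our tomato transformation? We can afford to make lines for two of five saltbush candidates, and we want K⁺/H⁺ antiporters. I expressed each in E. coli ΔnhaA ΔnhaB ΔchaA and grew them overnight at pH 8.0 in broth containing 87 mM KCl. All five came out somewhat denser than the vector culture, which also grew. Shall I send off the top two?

Rescreen before choosing. Your added potassium protects the host against alkali, so that ranking cannot cleanly identify antiporters. Pushing to pH 8.5 could eliminate good candidates along with the background.

Instead, drop the KCl, keep pH 8.0 using 100 mM HEPES–Tris, and measure OD600 after a full 24 hours at 37 °C. Experience with this medium is limited, so require a known K⁺/H⁺ antiporter to grow and both vector and a Na⁺(Li⁺)-only antiporter to fail. Choose among the genes that rescue, after confirming transport in everted vesicles.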